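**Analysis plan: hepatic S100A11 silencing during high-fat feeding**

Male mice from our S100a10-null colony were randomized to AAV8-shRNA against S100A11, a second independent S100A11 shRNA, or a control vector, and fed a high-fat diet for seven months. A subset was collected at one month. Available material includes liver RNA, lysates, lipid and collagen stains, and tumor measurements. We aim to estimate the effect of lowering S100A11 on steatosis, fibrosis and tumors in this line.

**Rationale.** Extended S100A11 knockdown can partly deplete S100A10 protein in livers that express it, without warning from qPCR. That may enlarge an apparent fibrosis benefit, obscure tumor protection and shift steatosis either way. It normally calls for S100A10 blots and, if the protein falls, an S100A10-only group. Here every animal, including the controls, lacks S100A10 from the outset. Treatment cannot lower it further, so we will use the standard analysis.

**Steps.**

1. We will confirm colony genotypes from the routine records and fix exclusion criteria before unblinding.
2. We will measure S100A11 mRNA and protein at one month and at the endpoint, since silencing can weaken over time. Normalized values will be divided by the control mean for that time point.
3. We will screen the remaining close relatives by qPCR for cross-targeting.
4. Blinded readers will score lipid droplet coverage and collagen area. Fields will be averaged to give one value per mouse. Endpoint lipid coverage is the primary outcome, because one month may be too early for a response.
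5. Each hairpin will be compared with the control in a linear model that accounts for cage, with adjustment for the two comparisons and 95% confidence intervals.
6. Tumor number will be analyzed by negative binomial regression. Tumor volume will be analyzed separately, since the two can respond differently.

**Interpretation.** If knockdown is confirmed and the hairpins agree, we will attribute differences to S100A11 reduction in this line. Similar tumor counts will be reported as no detected effect, with the interval. No S100A10-only or restoration arm is required.

**Scope.** Laboratories report mixed effects of S100A10 loss on liver fat, so expectations from other colonies may not hold here. The analyst should check the degree of steatosis in our control-vector mice and report it. Conclusions will be limited to this genetic background.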